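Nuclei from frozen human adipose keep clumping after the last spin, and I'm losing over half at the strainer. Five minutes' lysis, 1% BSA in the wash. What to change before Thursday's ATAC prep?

The likeliest cause is overlysis, with damaged nuclei leaking DNA and sticking together in the pellet. Cut lysis to two or three minutes on ice and halve the detergent, for example from 0.1% to 0.05% NP-40. Your BSA is reasonable, though 2% may help. Avoid DNase, since it would damage your ATAC template.

Next comes pelleting. Use just one or two washes at 300 to 500 g for five minutes at 4°C, in a swinging bucket with BSA-coated tubes. Resuspend gently with a wide-bore tip, starting in a small volume. Strain at 40 µm before the last spin, while the suspension is dilute, and rinse the mesh.

Lipid carryover also makes nuclei sticky. After the first spin, remove the fat layer completely and transfer the resuspended pellet to a clean tube without touching the greasy wall.

Before Thursday, split a spare piece between your current and gentler lysis, and inspect with DAPI before and after the final spin. Blebbed nuclei and DNA strands mean overlysis, intact nuclei that clump only afterwards implicate the spin, and droplets within clumps mean lipid.

If clumping persists, spin through an iodixanol gradient and collect the nuclei at the interface, starting with extra tissue to cover the loss.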